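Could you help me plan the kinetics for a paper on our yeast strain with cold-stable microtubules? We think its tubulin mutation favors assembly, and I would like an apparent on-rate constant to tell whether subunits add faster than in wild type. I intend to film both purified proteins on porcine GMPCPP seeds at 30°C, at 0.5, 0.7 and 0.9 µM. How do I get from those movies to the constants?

Begin by titrating pure mutant from 0.9 µM down to about 0.1 µM, with wild type alongside. Your constant comes from the slope of growth rate against concentration, and an active mutant may yield no usable rates at your three points. Yeast β-T238A, for example, nucleates too much there and needs roughly threefold dilution.

If seeds elongate, record several concentrations within each protein's own range and fit a line to each. The ranges need not overlap. Assuming 13 protofilaments, multiply the slope in µm/min/µM by 1,625 dimers per µm and divide by 60 to get the apparent on-rate constant in µM⁻¹ s⁻¹.

If no dilution works, try a 1:1 mixture with wild type. That gives growth with α-V410A, but its reach beyond that mutant is unknown. Run mixture and wild type at totals of 0.5, 0.7 and 0.9 µM, and confirm that wild type alone fails at 0.25, 0.35 and 0.45 µM.

Publish a mutant constant only from pure protein. If you need the mixture, assign the constant to the mixture.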